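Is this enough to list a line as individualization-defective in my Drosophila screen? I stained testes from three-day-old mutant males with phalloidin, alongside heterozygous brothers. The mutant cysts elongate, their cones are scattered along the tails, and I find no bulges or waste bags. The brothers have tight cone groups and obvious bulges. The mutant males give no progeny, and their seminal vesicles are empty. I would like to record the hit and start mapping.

Fertility tests and phalloidin tend to underestimate individualization defects, because successful cysts can supply sperm and normal-looking cones can travel without enclosing spermatids. That matters when a line passes both checks and someone wants to call it normal. Such a line needs electron microscopy of mature cysts, with enclosure and cytoplasm removal assessed separately.

Your line has visibly failed the screen. Its cones are scattered and its bulges and waste bags are missing, so there is no healthy appearance for a defect to hide behind. The empty seminal vesicles and sterility agree, and the brothers show that your dissection and staining preserve these structures.

Go ahead and record the hit. You do not need electron microscopy for that decision. Count intact and scattered cone groups, bulges and waste bags per testis in several males of each genotype, and use the same stain to follow the phenotype during mapping. Describe it as defective individualization without claiming a direct role for the gene, since an earlier fault in spermatid development can produce the same picture.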